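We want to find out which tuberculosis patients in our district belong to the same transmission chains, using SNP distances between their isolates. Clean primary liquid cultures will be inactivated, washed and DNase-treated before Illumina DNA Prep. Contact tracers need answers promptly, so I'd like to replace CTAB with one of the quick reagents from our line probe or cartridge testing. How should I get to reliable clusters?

SNP distances need well-covered genomes, so settle extraction first. Use GenoLyse from your line probe work, followed by ethanol precipitation and bead clean-up, which maps about as well as CTAB. Avoid Xpert cartridge buffer, whose extracts fail library preparation even at high yield.

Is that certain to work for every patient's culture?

No. Evidence is limited, and performance on individual low-yield cultures isn't established. Split a few cultures, including a poor grower, between GenoLyse and CTAB. Screen by pncA PCR, then sequence, since amplification alone guarantees nothing. Use it for clustering only if mapping and depth per read are comparable or better.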